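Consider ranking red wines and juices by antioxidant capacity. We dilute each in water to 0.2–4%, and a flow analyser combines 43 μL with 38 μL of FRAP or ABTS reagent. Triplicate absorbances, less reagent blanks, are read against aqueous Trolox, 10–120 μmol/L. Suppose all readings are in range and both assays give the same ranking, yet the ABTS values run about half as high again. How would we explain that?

A Trolox equivalent expresses how a sample reacts relative to Trolox under particular conditions. FRAP measures reduction of an iron(III) complex at about pH 3.6, whereas ABTS measures quenching of a radical cation. Trolox quickly supplies about two electrons in either assay, but polyphenols supply different numbers depending on oxidant, pH and time. Many react incompletely with FRAP during a short flow measurement, while their oxidation products can consume further ABTS radical.

Sugars, ethanol or acids could alter the response relative to aqueous standards. However, samples are diluted 25- to 500-fold, then nearly twofold by reagent, and interference would have to produce a similar 50% discrepancy across different drinks and dilutions. That is unlikely. Pigment absorbance, which reagent blanks do not remove, should also be small at these dilutions, and would raise FRAP while barely affecting ABTS at its usual long wavelength, narrowing the gap.

The likeliest explanation is therefore that the drinks' polyphenols react more extensively with ABTS than with FRAP, relative to Trolox, in the time allowed. The shared ranking stands. Both sets of values should be reported as assay-specific Trolox equivalents, with pH and reaction time, without correcting one to match the other.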